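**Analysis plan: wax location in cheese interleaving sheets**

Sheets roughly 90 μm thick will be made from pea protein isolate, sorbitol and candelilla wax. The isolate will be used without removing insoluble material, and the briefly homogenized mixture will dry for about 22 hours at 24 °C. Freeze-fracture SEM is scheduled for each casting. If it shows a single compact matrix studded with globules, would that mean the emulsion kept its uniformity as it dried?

Uniformity will not be inferred from that finding. Sheets of this type appear unlayered after fracture, yet display three layers when made with stained wax and sectioned for differential interference contrast (DIC). Partial movement of wax toward the air side is probable, while the bottom zone may be wax-rich or may be protein sediment containing some wax.

The primary assessment will therefore be optical. We will color the wax with Sudan Red III before homogenizing, cast a lipid-free reference, label the air sides and cut matching sections for DIC at 200×. In bright field, we will compare each edge band with the core wherever section thickness is even. Bands without extra redness, particularly those shared by the reference, will point to sediment or an edge effect.

Surface SEM will provide support only. Across several areas of both films, we will look for porous patches on top at 1000× and irregular particles beneath at 2500×.

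Even color with neither face appearing coated will be reported as dispersed wax. A redder band will be reported as probable enrichment on that side.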